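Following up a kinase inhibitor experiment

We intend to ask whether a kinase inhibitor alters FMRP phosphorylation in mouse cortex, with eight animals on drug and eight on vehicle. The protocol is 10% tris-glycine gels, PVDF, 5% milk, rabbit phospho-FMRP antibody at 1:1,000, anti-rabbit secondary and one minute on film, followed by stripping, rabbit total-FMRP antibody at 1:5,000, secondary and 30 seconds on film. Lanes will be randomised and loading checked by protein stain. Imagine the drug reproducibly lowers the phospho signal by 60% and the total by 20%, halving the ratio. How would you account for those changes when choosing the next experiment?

Both primaries are rabbit, so could surviving phospho-antibody explain the lower total? It would have to supply a third of the vehicle lanes' total signal. Assuming comparably dark films, with the total exposed half as long, roughly two-thirds would need to survive stripping, which would be a gross failure. A 10% residue would produce only about a 3% drop, and carryover would make the ratio's fall look smaller.

I would therefore read this as roughly halved phosphorylation per FMRP molecule (0.4/0.8), with a modest decrease in FMRP abundance, both approximate on film. Follow up the phosphorylation first, with a dose and time course that also shows whether it precedes the protein loss.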